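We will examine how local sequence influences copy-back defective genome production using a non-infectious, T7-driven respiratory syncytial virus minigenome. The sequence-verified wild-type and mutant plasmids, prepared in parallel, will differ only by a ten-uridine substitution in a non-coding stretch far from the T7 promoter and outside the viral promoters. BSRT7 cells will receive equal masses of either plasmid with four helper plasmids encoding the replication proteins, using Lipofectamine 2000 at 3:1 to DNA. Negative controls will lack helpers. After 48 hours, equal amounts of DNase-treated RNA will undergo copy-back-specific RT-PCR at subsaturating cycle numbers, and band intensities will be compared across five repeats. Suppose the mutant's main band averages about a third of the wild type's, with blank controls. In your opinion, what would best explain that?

Let's start with template supply. To explain this result, the mutant would need to deliver roughly threefold less usable RNA. We have equal-sized plasmids, prepared in parallel and transfected identically, so ten changed bases should not alter uptake that much across five repeats. T7 initiation should also match. T7 can slip or occasionally terminate in a uridine run, but losing two-thirds of transcripts is unlikely without a terminator-like context, such as a strong upstream hairpin.

Next we consider detection. If the substitution lay under a primer, it could weaken the band directly, which we can check on the map. Otherwise, ten bases should make little difference to amplification, and subsaturating cycles preserve a threefold contrast reasonably well. The blank no-helper controls argue against products arising from plasmid DNA or T7 transcripts alone.

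That leaves the step where the viral polymerase leaves its template and resumes on the nascent strand. Our best explanation is that the altered local sequence reduces production of this copy-back species, leaving about a third as much at 48 hours. Because we measure accumulation of one species, that needn't mean an exactly threefold change in formation rate or in total copy-backs.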